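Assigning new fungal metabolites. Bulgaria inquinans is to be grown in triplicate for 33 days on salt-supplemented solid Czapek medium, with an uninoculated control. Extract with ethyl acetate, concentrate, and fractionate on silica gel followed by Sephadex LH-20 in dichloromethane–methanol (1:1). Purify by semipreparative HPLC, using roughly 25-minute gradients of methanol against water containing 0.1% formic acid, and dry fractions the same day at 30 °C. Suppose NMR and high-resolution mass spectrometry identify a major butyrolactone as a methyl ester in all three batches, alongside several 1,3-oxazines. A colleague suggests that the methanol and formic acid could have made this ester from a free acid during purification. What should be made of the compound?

Methanol can esterify a carboxylic acid, so the question is whether these conditions could convert enough to give a major product. Fischer esterification normally needs a strong acid and nearly dry alcohol, with heat or long standing. Here the acid is weak and dilute, roughly 26 mM at most, giving a pH of around 3, and the water in the eluent slows the reaction further. Exposure amounts to about 25 minutes on the column and a few hours at no more than 30 °C, during which methanol evaporates ahead of the water. The LH-20 step involves methanol but no added acid. At most, trace conversion would be expected.

Any ester formed in a collected fraction would also appear as a minor contaminant of the parent acid, whereas this compound is a major constituent isolated as the ester. Fungi readily make methyl esters enzymatically, and they are familiar among fungal butyrolactones.

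The purification is too mild to account for it. The compound should be assigned as a methyl ester produced by Bulgaria inquinans.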